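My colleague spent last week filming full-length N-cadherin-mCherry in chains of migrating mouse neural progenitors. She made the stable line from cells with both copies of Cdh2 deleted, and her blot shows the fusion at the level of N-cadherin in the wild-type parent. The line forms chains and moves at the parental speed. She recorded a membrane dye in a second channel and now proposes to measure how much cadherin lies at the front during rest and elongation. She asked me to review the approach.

Her construct is appropriate, and the analysis can proceed. I would have objected if she had overexpressed it in cells that still made their own N-cadherin. There, surplus intact protein can arrest movement, and a non-adhesive form with a tail can interfere too, probably by taking up catenins. The remedy in that case is to drop repeats EC2–EC4 and exchange the tail for the fluorescent protein.

Her cells, however, have no endogenous N-cadherin, and the fusion replaces it at the normal level. It needs its ectodomain and tail to do the missing protein's job. The doubly deleted reporter could not rescue these cells and would have no full-length N-cadherin to follow.

I recommend the ordinary workflow.

1. Document the blot and the comparison with parental cells, adding departure and direction to the existing checks of speed and chain formation.
2. Subtract background and exclude recordings with saturated pixels.
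3. Trace each cell from the dye channel, and distinguish surface clusters from fluorescence in the Golgi and vesicles. Use one consistent rule for shared contacts, where both cells contribute signal.
4. Label frames as resting or elongating from cell shape, without looking at the cadherin channel.
5. Mark front, middle and rear regions of equal length along the axis of movement.
6. Calculate each region's fraction as its summed fluorescence divided by that of the entire cell.
7. Average those fractions separately for the two phases in each cell, and compare the paired values across independent cultures.

Her report should describe the result as the distribution of a tagged replacement protein. Because a transgene may be regulated differently from the native gene, staining fixed parental cells for N-cadherin would be a useful cross-check. She has no reason to rebuild the construct or repeat the movies.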